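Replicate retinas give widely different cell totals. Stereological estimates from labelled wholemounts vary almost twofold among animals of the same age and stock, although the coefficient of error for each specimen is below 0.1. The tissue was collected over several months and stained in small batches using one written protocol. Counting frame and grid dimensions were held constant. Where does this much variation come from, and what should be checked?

My best bet is incomplete labelling that differs between batches. The coefficient of error describes only sampling precision, so a retina with half its cells unstained can still give a precise estimate. Errors below 0.1 are unlikely to explain a twofold range.

First plot the totals against staining batch, time in fixative, storage time and counting date. Clustering by batch implicates reagents or incubation conditions, while a decline with fixation or storage time suggests antigen masking or loss. Then focus through the lowest and highest scoring retinas, looking for labelling that fades with depth or away from cut edges. Count a nuclear counterstain in the same layer. Similar nuclear totals with different labelled fractions point to staining. The remedy is a fixed fixation time, thorough vitreous removal, one antibody lot and longer incubation, typically three to five days at 4 °C.

Next, check the counting. Recognition criteria drift over months, especially for faint cells, so have one person recount three high and three low specimens blind. If the totals converge, recount the series against agreed reference images. If the disector samples only part of the layer, use each specimen's measured mounted thickness, because tissue collapse varies.

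Also compare the outlined areas. Uniform shrinkage does not alter a fractionator total, but missing periphery, unreadable sites scored as zero, or multiplying density by an area measured before shrinkage will. Retrace the outlines and treat damaged sites consistently. If you are labelling fish cones by in situ hybridization, the processing itself may strip cells off, so look for gaps in the mosaic in brightfield and compare with cone counts from an unhybridized fellow eye.

Real variation becomes plausible if these checks are clean, particularly in fish and amphibians, where cell number follows eye size more closely than age. To test it, stain fellow eyes from four or five animals in separate batches. Agreement within pairs, with large differences between animals, supports biology, provided fixation was standardized.

For the next series, store tissue in cryoprotectant at −20 °C and stain it together, including a piece of a reference retina in every run.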